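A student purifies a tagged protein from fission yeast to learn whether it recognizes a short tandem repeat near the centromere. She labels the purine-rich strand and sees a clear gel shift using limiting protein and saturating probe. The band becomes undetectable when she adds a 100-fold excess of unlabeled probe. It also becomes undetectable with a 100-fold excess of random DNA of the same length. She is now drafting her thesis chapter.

**Question 1. Has she shown that the protein ignores sequence?**

No. The fraction of signal left is approximately 1/(1 + x/r), where x is competitor excess and r is the competitor's dissociation constant (Kd) over the probe's. Equal affinities predict about 1%, and a tenfold weaker competitor predicts about 9%. Both can look like empty lanes.

Above all, competition ranks only the DNAs present. The pyrimidine-rich strand might bind far better than anything she tested.

**Question 2. What should she do next?**

She should measure affinities directly, as follows.

1. Prepare each strand separately, the duplex, and scrambled controls with the same length and base composition.
2. Vary the number of repeats without changing total length, and find where binding levels off. One copy alone can give a false negative.
3. Attach the biotinylated DNAs to surface plasmon resonance chips at equal, low density, near 60 response units. Run a blank and doubling protein concentrations from 50 to 800 nM. Allow three minutes for association and ten for dissociation, and adjust concentrations to bracket each Kd.
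4. Fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration, or take koff/kon if simple kinetics fit. Compare ratios of Kd values, calling them apparent because repeats offer several sites. Give a lower bound on Kd where binding is too weak to fit.
5. Confirm that the tag alone does not bind and that a binding-site mutant, if available, binds less.

**Question 3. What may she conclude?**

At present, she may say that the protein binds DNA, accepts unrelated DNA in excess, and has an unknown preference. Similar affinities across the panel would support nonspecific binding among those sequences, whereas much tighter binding to a repeat than to its scramble would show selectivity. Neither demonstrates centromere targeting in cells.

Evidence on how often gels conceal selectivity is thin, and buffer or immobilization may also make assays differ. If hers disagree, she should repeat the shift with the tightest-binding DNA, subsaturating protein and a range of competitor doses.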